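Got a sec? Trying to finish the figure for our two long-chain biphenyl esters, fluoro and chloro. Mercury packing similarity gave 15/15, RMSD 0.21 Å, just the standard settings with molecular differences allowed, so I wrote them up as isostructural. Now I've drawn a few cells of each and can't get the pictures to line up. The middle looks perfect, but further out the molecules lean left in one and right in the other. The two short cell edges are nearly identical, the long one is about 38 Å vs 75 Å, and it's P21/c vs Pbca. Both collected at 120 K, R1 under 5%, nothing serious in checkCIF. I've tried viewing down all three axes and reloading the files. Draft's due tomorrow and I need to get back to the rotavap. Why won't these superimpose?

They're most likely polytypes, with the same layers stacked differently. The tilt repeats in P21/c but alternates in Pbca, doubling the long axis. With such long molecules, Mercury's default 15-molecule cluster can sit within one layer or double layer, giving 15/15 without testing the stacking.

Rerun with 30 molecules, increasing until the cluster spans three layers (perhaps 50 to 80 for long chains), and view the overlay edge-on. One layer or bilayer should match while the next leans the other way. If that's slow, compare two P21/c cells with one Pbca cell along the long direction, pairing the short axes by length.

If that confirms it, replace "isostructural" with "closely similar layers with different stacking", quoting 0.21 Å for the local match only. For tomorrow's figure, show them side by side with the shared layer in one colour.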